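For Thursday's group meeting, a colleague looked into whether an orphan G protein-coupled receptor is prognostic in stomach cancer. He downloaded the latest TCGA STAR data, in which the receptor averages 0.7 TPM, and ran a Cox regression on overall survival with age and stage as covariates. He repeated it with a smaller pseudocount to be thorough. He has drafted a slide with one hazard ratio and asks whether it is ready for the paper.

The model is sensible, but the slide needs an estimate from a second, separately processed quantification.

A receptor this scarce yields few reads, so the rules for annotating and assigning them may substantially affect who appears to express it most. Two accepted pipelines can correlate as weakly as about 0.4, enough to move roughly a third of patients across the median and to change the conclusion. His pseudocount check left every patient in the same order and could not reveal this.

Ideally, he would have named a primary source before seeing outcomes. Since he started with STAR, he should keep it primary and disclose that the comparison came later.

He should then fetch the legacy RSEM matrix from UCSC Xena, verifying its origin, since another download could simply be STAR again. It arrives as log2(normalized count + 1) and needs no more logging. He should pair primary tumors by patient, down to the aliquot where barcodes permit, and drop anyone missing from either source.

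For those pairs, he needs Spearman and Pearson correlations and the share of patients who stay on the same side of the median. A coin toss would achieve about half.

Next he should convert each source to z = (x − mean)/SD within that shared set, because effects per log unit cannot be compared across these scales. Both Cox models, including a refitted STAR model, must use continuous z and identical patients and covariates. Any stratification for nonproportional hazards belongs in both.

The revised slide should show both estimates and intervals, the agreement figures, and each pipeline and release. Similar effects support robustness to these pipelines. Conflicting conclusions make the finding processing-sensitive, with STAR still the headline whichever is significant. One significant result beside one nonsignificant result is not itself a statistical difference.

How often this happens is poorly documented, so his own comparison is the test. It cannot identify the truer source, exclude specimen differences or replace an independent cohort.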